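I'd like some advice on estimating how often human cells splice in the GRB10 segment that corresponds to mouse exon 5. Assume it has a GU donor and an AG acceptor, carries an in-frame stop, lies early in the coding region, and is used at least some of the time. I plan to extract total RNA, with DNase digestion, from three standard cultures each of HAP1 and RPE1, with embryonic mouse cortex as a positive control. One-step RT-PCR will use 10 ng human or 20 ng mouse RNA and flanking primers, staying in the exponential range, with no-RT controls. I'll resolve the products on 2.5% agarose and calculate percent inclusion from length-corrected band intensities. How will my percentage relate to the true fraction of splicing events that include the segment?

The in-frame stop early in the coding region is the important detail. Unless it lies within about 50 nucleotides of the final exon junction, or translation restarts downstream, it should trigger nonsense-mediated decay. An early stop in a gene with many exons leaves plenty of downstream junctions, and both HAP1 and RPE1 have a working decay pathway.

That matters because total RNA reflects both how often an isoform is made and how long it survives, and here only the included form is penalised. As a rough illustration, if 20% of splicing events include the segment and that RNA is five times less stable, your gel will show about 5% inclusion. With rarer inclusion or faster decay, the band could disappear. Exponential-range PCR and length correction cannot restore RNA already destroyed. Nor will the mouse cortex reveal the loss, since its exon preserves a productive reading frame.

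Your percentage will therefore probably underestimate true inclusion, possibly severalfold, and an absent band would not mean that the segment is never used.

Add matched cultures in which decay is blocked, using an SMG1 inhibitor or UPF1 depletion, or a few hours of cycloheximide as a simpler first test. Confirm the block with a known decay target, and sequence the inclusion band. The percentage after inhibition should be closer to the truth, although incomplete inhibition can still leave it low. Nascent or chromatin-associated RNA would give a more direct estimate of the splicing choice.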